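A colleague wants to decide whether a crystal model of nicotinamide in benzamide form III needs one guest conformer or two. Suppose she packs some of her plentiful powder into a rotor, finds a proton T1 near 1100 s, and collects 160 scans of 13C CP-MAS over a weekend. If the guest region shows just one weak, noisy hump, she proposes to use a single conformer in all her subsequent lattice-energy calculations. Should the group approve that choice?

First try to shorten the proton T1 on spare powder, because the model needs a far better spectrum. A noisy hump can conceal two conformers. Separating them can take tens of thousands of scans, which would mean a year or more at her present rate.

She should ball-mill one portion dry with 1.6 mol% anhydrous CuCl2 at 30 Hz for 30 minutes. In this solid solution, that can bring T1 down to roughly a second with no change visible by diffraction, and it requires no solvent or regrowth. Support for the method is limited, and grinding itself may do much of the work, so she should mill a second portion without copper.

For both, she should compare linewidths and powder patterns with the original and measure T1, including long delays to catch any slow fraction. A fast portion that retains its structure and resolution, preferably the undoped one, can then run overnight at a delay of 1.3 times T1.

Diffraction cannot exclude modest shifts in conformer populations, so any ratio entering the calculations needs independent confirmation. The group should withhold approval until she has the better spectrum.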